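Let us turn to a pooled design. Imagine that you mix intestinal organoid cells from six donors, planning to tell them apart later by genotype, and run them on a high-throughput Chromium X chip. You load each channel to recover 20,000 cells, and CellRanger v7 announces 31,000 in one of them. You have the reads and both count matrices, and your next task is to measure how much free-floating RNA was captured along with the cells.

Most of us would pass that straight to SoupX. But ask yourselves what the extra eleven thousand are. If they are largely empty droplets, you have just told the software that many of your cells consist of pure background. Its estimate can come out several times too high, and every donor loses real transcripts in the correction.

So draw the distribution of log UMIs. Do you see a separate hill on the left? Then count again, setting `--force-cells` to about 1.2 times your intended recovery, here 24,000. We overshoot deliberately. Seeing part of that left hill tells us we have gone beyond the good cells, and if it is missing, we raise the number.

Now find the valley, separately for every channel, and remove what falls below it, after clustering to check for a real RNA-poor population with its own markers. Cluster again, and give SoupX those cells alongside all the raw droplets.

This recipe has not been tested widely, and it needs a trustworthy loading count. Move the cap a little each way and see whether your estimate stays put.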